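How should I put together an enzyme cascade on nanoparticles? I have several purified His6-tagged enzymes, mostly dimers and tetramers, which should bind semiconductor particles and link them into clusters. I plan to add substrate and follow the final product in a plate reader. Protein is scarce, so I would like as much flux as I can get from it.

Most people first combine all the enzymes and then add particles. That makes working clusters, but adding enzymes to the particles in pathway order gives higher flux, while reverse order gives lower flux.

Start with buffer and particles. Add the first enzyme, mix gently, wait 10 minutes, and continue down the pathway. Nanoplatelets all go in at the start. With quantum dots and N enzymes, add 1/N of the dots before each enzyme. Incubate for at least 3 hours at 4 °C in the dark, then assay without vigorous shaking. Titrate the particles too, since their concentration can change output severalfold.

The advantage over premixing is known for seven E. coli glycolytic enzymes on CdSe/ZnS nanoplatelets, and the portioning gain for 4 nm dots. Results differ between labs, so compare pathway-order, reverse, premixed and portioned assemblies, with three independent preparations each, matched amounts and incubation, and a particle-free control. Make pathway order your default, and return to premixing if no ordered assembly beats it by more than the variation between preparations.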